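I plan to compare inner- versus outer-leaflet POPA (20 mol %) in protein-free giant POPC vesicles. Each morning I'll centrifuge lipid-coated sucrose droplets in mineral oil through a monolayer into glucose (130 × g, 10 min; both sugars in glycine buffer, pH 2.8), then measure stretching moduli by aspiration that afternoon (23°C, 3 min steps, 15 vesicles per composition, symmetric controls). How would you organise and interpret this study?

POPA stays in its leaflet because its charged headgroup crosses the hydrocarbon core very slowly. Its first pKa is roughly 3–4, however, so at pH 2.8 a large fraction is neutral and can flip, probably within minutes to tens of minutes. By afternoon, both asymmetric preparations will probably have relaxed towards 10 mol % per leaflet, and matching moduli would say nothing about sidedness.

Buffer both sugars near pH 7.4, where asymmetry should last hours. Check outer-leaflet POPA with a PA-binding probe before and after aspiration, interleave compositions across at least three preparations, and include symmetric 10 mol % vesicles. Differences from that control can then be attributed to asymmetry.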